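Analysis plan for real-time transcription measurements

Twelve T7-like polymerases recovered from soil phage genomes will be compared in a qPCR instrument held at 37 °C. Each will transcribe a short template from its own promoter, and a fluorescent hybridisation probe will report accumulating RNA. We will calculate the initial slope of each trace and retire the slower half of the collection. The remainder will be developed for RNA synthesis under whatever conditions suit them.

Slopes will be collected at pH 6.5 and 7.5, in a buffer that holds both, with T7 as reference. In aptamer assays, some related enzymes give roughly two- to sixfold higher fluorescence at 6.5, an advantage mostly lost by 7. Probe-based rates may behave differently, but testing only at 7.5 risks understating a candidate. Each enzyme will therefore be ranked on its steeper slope. Before production, survivors will transcribe the intended RNA at both values, and full-length bands from equal volumes on a denaturing gel will determine the working pH.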